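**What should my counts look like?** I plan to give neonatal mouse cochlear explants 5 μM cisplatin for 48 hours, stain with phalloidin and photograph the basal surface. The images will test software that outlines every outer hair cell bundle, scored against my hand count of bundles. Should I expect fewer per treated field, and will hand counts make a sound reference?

**Best answer:** Counting a durable part after an injury often misleads, because the part can persist when its owner is gone. Cisplatin does leave some bundles with no cell body, which inflates survival estimates.

That error needs a step from "bundle" to "cell", however, and you never take it. Your software is supposed to find bundles. One without a body is still a correct detection, and belongs in your reference.

Expect fewer bundles in treated fields than in untreated ones. Count every bundle in the phalloidin image, run the software on that same image, and report its misses and false detections.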